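RNA stuck to antibody-coated beads can survive both washing and nuclease. When those beads hold vesicles that are being loaded with RNA by electric pulses, the stuck material is counted as cargo, unless carrier RNA has blocked the beads first.

Beads bearing DNA designed to recognize lead also collect more than intended. In dilute buffer, the backbone and support hold several metals whatever the sequence, exaggerating recognition. In both cases, binding by a support is credited to the process under study.

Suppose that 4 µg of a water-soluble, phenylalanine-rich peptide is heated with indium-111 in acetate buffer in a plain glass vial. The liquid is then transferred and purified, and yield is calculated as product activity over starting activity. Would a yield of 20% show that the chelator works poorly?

Again a dilute molecule meets a solid whose many weak contacts can capture it. The vial corresponds to the beads, but because the liquid is measured, the result errs low. A good chelator might be abandoned.

Ordinary glass can keep over 80% of a comparable technetium peptide, despite a strongly negative log D. For indium this is a suspicion, so count the emptied vial and chromatograph the crude liquid. Well-labeled liquid from a highly radioactive vial would point to adsorption. In that event, use silanized glass and compare recovery at 5, 15 and 30 µg. The added peptide need not harm imaging, since tumor uptake can peak at intermediate molar activity, but locate that range by biodistribution before fixing the mass.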